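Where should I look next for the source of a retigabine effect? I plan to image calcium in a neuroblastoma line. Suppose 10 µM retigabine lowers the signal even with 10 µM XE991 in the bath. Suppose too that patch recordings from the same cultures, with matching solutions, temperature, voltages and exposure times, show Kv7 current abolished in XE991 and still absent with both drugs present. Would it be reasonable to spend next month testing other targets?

Yes. That inference goes wrong when the blocker leaves current for the opener to enhance. Cloned Kv7.3/Kv7.5 is only about half blocked by 10 µM XE991, and 10 µM retigabine then pushes it above baseline, whereas Kv7.4 hardly recovers. Labs get differing results, so you need recordings from your own cells in vehicle, at steady block and with both drugs. Your case already includes that check under matching conditions, and no Kv7 current returns to explain the fall in calcium. Go ahead and test other targets.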